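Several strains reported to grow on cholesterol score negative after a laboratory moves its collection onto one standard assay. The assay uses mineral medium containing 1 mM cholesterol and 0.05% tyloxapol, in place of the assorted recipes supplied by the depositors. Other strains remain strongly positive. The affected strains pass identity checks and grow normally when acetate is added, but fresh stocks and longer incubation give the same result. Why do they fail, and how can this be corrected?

The likeliest cause is that the standard recipe presents cholesterol in a form these strains cannot use well. Normal growth with acetate in the same medium argues against general tyloxapol toxicity or a missing vitamin. There are three possibilities, in this order:

1. Tyloxapol is the wrong carrier for these strains. Some degraders need it, some need methyl-β-cyclodextrin, and others accept either or need neither, so the positive strains do not validate the assay for the rest. The reason is uncertain, but may involve dissolution or uptake. Try both detergent-free, finely dispersed cholesterol and a complex with 0.5 to 1.5% methyl-β-cyclodextrin.
2. The original recipes supplied other carbon. Tween 80, ethanol or yeast extract may have supported the reported growth, with cholesterol merely transformed or untouched. In that case, correct the strain record.
3. Growth on cholesterol needs a supplement that growth on acetate does not. Vitamin B12, for example, helps some strains handle propionyl-CoA from the side chain. Restore any omitted vitamins and trace elements.

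To distinguish these, test washed cells in the standard medium, the same without tyloxapol, a cyclodextrin version and the depositor's recipe, each with and without cholesterol. Include sterile controls and a positive strain, and measure protein and residual cholesterol in whole cultures.

Rescue by changing delivery supports the first explanation, and equal growth without cholesterol supports the second. If cholesterol-dependent growth occurs only in the depositor's recipe, add its ingredients back individually. Thereafter, try all three delivery methods (no carrier, cyclodextrin and tyloxapol) before scoring any strain negative. Reproducible growth with cholesterol loss in any one counts as positive, and that condition belongs in the strain record.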